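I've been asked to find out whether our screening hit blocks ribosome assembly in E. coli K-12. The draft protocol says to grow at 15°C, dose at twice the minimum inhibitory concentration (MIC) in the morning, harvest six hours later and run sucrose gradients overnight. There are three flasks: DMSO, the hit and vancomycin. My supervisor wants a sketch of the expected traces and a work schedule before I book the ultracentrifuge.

DMSO is easy to draw, with 30S, 50S and 70S peaks. I nearly copied that for vancomycin, since its target is the wall. But six hours is around one doubling in this cold, and that much vancomycin can add a particle near 40S. Lysis is the unproven explanation, and support is slim, so I'll pencil in a feature midway between the subunits without promising a height. Real 50S precursors land there too, which means the draft could give me two similar traces for different reasons.

First I need our own MICs and doubling time at 15°C. I'll add an erythromycin flask, because slowing translation also makes odd particles.

The biggest change is the schedule. I'll put [14C]-uridine in with each treatment and harvest all four flasks at about 1%, 15% and 100% of a doubling, recording radioactivity and A260. A labeled peak within minutes would be encouraging, while one that takes all day could be wreckage. I'll also watch turbidity and RNA in the medium. If cells break or vancomycin develops its peak, my comparison moves to the preceding samples.

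Next, what is the particle made of? Primer extension will give immature/total 5′ ends for each rRNA. I must compare equivalent DMSO fractions, since over a third of the 16S in a healthy 30S peak can be unprocessed. Absolute 16S and 23S amounts will identify the subunit. I'll request mass spectrometry against 15N-labeled ribosomes and ask about RbfA and DeaD, as absent late proteins alone might mean decay.

Can it finish assembling? I'll wash away the drug, chase with a 1000-fold excess of cold uridine, and allow three hours for counts to reach mature particles. DMSO gets chased too, because leftover label can trickle in for thirty minutes or so.

I won't write "direct inhibitor" until bulk translation, cell-free translation and ribosomal protein synthesis all prove intact above the MIC.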